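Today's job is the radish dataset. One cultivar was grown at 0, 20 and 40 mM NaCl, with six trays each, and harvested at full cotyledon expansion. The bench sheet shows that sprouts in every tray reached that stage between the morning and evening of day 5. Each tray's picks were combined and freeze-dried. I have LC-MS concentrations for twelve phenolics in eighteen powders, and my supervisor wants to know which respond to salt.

Before trusting one powder per tray, I should think about what went into it. Combining picks causes trouble when seed germinates unevenly and some sprouts reach the harvest stage a week or so after others. Those groups can differ in phenolics more than salt treatments do, and they can respond differently. Salt can also shift their proportions. With seed like that, I would want early and late sprouts extracted separately, with cohort as a factor.

Here everything was ready on day 5, including the salted trays. There is no late group whose share could change, so each powder fairly represents its tray. Dividing morning from evening picks would have added work for no useful gain.

I'll go ahead with a one-way analysis of variance for each compound, using salt level as the factor and six trays as replicates. I'll inspect residuals, take logarithms if the spread grows with the mean, and adjust for testing twelve compounds. My supervisor will get each dose's difference from the control, with a confidence interval.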